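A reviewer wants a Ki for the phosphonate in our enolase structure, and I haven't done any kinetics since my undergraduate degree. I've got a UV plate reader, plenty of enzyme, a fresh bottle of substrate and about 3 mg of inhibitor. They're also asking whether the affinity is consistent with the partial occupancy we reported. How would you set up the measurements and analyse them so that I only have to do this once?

I would follow conversion of 2-phosphoglycerate to phosphoenolpyruvate at 240 nm, run a pilot, then fit a full substrate and inhibitor grid globally. Your 3 mg should be ample.

1. Use UV-transparent plates, since ordinary polystyrene absorbs here. Start with 200 µL of 50 mM Tris, pH 7.5, 100 mM KCl and 2 mM MgCl2 at 25 °C. Avoid phosphate and fluoride, which inhibit.
2. Make a neutralized 10 mM inhibitor stock, allowing for counterions, and freeze aliquots.
3. Titrate the enzyme, starting around 1 to 20 nM, until rates are linear and proportional to enzyme, with under 10% of the substrate consumed.
4. Measure Km using eight substrate concentrations from about 10 µM to 2 mM. Then find a rough IC50 at Km using tenfold inhibitor dilutions.
5. Compare rates with and without 30 minutes of preincubation with inhibitor and magnesium, because some enolase phosphonates bind slowly and tightly. Slow onset needs progress-curve analysis, and an IC50 within about tenfold of the enzyme concentration needs the Morrison equation.
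6. Run six substrate concentrations from 0.5 to 10 times Km against zero and five inhibitor concentrations from 0.2 to 5 times the IC50. Include duplicates and enzyme-free blanks, and do three runs with independent dilutions.
7. Fit the untransformed rates to competitive and mixed models, keeping competitive unless mixed is clearly better. Report Ki with its 95% confidence interval, Km and the conditions.
8. If your soak was at a different pH, measure Km and IC50 there too. A charged analogue's affinity can change steeply as it or the active site gains or loses protons, so the pH 7.5 value may not apply to your crystal. For competitive inhibition, Ki = IC50/(1 + [S]/Km), where [S] is the substrate concentration.

If the 240 nm signal is poor, couple the reaction to pyruvate kinase and lactate dehydrogenase with ADP and NADH, and read at 340 nm. Check that doubling the coupling enzymes leaves inhibited rates unchanged.

For the reviewer, expected occupancy is roughly L/(L + Ki), where L is the free inhibitor concentration in the soak and Ki is the value at the soak pH. This is optimistic, as competing ions and lattice contacts can weaken binding. If it predicts saturation, say so, and check whether inhibitor exceeded binding sites and whether the cryoprotectant kept the same inhibitor concentration and pH. Include an extra IC50 at the soak pH with any sulfate or phosphate used, since weaker binding there could explain the partial occupancy.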